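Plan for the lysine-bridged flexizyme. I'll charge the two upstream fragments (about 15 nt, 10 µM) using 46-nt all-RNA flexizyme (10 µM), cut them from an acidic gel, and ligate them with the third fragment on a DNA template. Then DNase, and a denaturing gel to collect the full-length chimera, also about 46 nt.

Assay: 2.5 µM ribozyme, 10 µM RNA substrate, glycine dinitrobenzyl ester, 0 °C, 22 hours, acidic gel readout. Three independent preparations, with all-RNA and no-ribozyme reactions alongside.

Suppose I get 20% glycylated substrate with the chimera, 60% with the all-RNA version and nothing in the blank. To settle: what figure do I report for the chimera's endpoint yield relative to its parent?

The reagent most able to imitate the chimera is the all-RNA flexizyme used for charging. It would survive DNase, run with the product on the final gel and be absent from the blank. Its removal therefore rests on the first acidic gel, where a 46-nt RNA separates widely from 15-nt fragments under the usual denaturing conditions. It starts only equimolar with those fragments, and the few base pairs that recognise their ends will not hold in urea.

The amounts matter here. The parent makes 6 µM product, or 2.4 turnovers, and the chimera preparation makes 2 µM. On proportional scaling, contaminating parent would need to be a third of the preparation to explain that, or perhaps a tenth if the parent reaction plateaus early. Clean excision should carry over roughly 0.1% or less. Even tenfold to thirtyfold enrichment through poor charging and ligation leaves only about 1 to 3%, too little to account for the result. A mock assembly lacking the third fragment, cut at the 46-nt position, would check this directly.

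Handling could also lower the activity, since hot or alkaline conditions hydrolyse the ester side of the bridges, and prolonged acid exposure attacks phosphoramidate linkages. However, collecting the full-length band removes molecules broken earlier, and cold elution and a 0 °C assay should leave most of the remainder intact. Residual DNA template could mask the ribozyme, but it would need to survive both digestion and the gel in nearly stoichiometric amounts, which is unlikely.

The figure to report is 20/60, or about 33% of the parent's endpoint yield, with a zero blank and the spread across the three preparations. It should be given alongside the absolute yields and the conditions of 2.5 µM ribozyme, 10 µM substrate and 22 hours at 0 °C. It is a yield ratio and does not establish a threefold difference in catalytic rate.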